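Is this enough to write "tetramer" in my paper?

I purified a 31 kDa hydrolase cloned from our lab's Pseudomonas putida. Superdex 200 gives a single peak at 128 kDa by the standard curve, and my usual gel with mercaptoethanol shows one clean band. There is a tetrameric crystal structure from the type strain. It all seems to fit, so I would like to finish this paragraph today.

Today you can write "apparent mass 128 kDa, provisionally tetrameric". Your column sorts by hydrodynamic size, and a 186 kDa hexamer that is compact or comes apart during the run could land in the same place. Even a single peak can conceal rapidly exchanging species.

The crystal may not contain quite your protein, either. Translate your own sequencing read and compare it with the deposited sequence, watching for cysteines. A single one can be enough to switch the dominant assembly. That appears to be unusual, but it is cheap to check: repeat your gel with a lane lacking mercaptoethanol. A band near 62 kDa in that lane alone points to disulfide-linked pairs, and you should then measure native mass with and without DTT.

Whatever the gel shows, get masses that do not depend on shape. Try native MS across roughly 0.2–40 µM in volatile buffer, backed by mass photometry near 100 nM, which may miss your monomer. Look for 124 versus 186 kDa, and see whether the proportions move on dilution. Publish the species alongside the variant, buffer, concentration and redox conditions.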